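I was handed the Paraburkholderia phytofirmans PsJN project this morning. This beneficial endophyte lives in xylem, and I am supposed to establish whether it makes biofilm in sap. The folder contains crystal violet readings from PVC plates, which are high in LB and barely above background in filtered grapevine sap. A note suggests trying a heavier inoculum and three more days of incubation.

That suggestion assumes growth is the only limitation. Inside a vine, though, PsJN meets a cellulose-rich wall, and these plates offer only plastic. If it cannot hold on to PVC in sap, I could grow more cells, rinse them away, and report a false negative. I will test the surface first.

Carboxymethyl cellulose (CMC) anchored by dopamine can increase coverage in sap severalfold on glass. The evidence is slight and covers neither PsJN nor coated PVC, so I will move to glass and keep bare controls.

To make it, I will dissolve sodium CMC to 10 mg/mL in 0.1 M MES at pH 5.5 and add one-third volume of ethanol. One molar equivalent of DMTMM goes in for 15 minutes, followed by 0.7 equivalents of dopamine hydrochloride. After a day of stirring in the dark at room temperature, I will dialyze against 1% NaCl for two days and water for three, freeze-dry, and store at −20°C. Absorbance at 280 nm against standards should indicate roughly 2.5 dopamines per 100 glucose units.

My wells will receive 0, 5, 10 or 20 mg/mL in water, with 20 µL of 1 M NaOH per mL, overnight at 37°C. After three rinses, I will look for Calcofluor White fluorescence.

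Every surface gets sap and LB cultures, started at OD600 0.1 and held at 28°C for 24 hours. I need final growth readings to recognize starvation, plus cell-free twins because negatively charged CMC may attract the dye.

Then I will empty the wells, apply 1% crystal violet for 25 minutes, wash three times, and calculate stained over total area in at least ten fields. I will repeat with independent cultures and keep whichever coating stands furthest above its blank. If sap cultures cover coated glass but leave bare glass nearly empty, an uncoated assay understates what PsJN can do.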